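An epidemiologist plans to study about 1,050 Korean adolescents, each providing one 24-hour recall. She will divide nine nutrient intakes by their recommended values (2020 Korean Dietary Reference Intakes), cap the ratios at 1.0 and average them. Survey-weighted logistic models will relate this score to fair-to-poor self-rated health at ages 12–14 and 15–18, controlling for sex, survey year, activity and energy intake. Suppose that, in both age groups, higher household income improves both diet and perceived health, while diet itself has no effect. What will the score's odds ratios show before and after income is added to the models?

Let's draw income with one arrow to diet and another to perceived health, leaving no arrow between those two. When we omit income, a high score partly identifies better-off adolescents, who less often report fair-to-poor health, so diet looks protective.

We can put rough numbers on that. Suppose the score's standard deviation after energy adjustment is 0.1, its correlation with income is 0.2, and one standard deviation of income lowers the log odds of fair-to-poor health by 0.3 to 0.5. Each 0.1 of score then borrows about 0.06 to 0.10, giving an odds ratio of roughly 0.90 to 0.94. With around 525 people per age group, our standard error is about 0.1 on the log scale, so that shift need not reach significance.

Could using the 2020 reference values instead of the 2025 revision alter the pattern? If one recommendation moved by 10%, a ratio of 0.7 would move by about 0.07, and our nine-nutrient mean by less than 0.01. Ratios that stay capped would not move at all. Even several such changes would shift most adolescents in an age group together, by perhaps 0.02 against a spread of 0.1. We would need a substantial reordering of people to remove the income gradient, so this doesn't change the answer.

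We should also ask whether recorded income captures enough of the confounder. Quartiles retain roughly 85% of the variance of a normally distributed variable, so even that coarse adjustment would take 0.92 to about 0.99, with reporting error leaving a little more behind.

We therefore expect odds ratios below 1 in both age groups before income is added, moving to approximately 1 in both afterwards, within sampling error. The initial apparent benefit is confounding by income.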